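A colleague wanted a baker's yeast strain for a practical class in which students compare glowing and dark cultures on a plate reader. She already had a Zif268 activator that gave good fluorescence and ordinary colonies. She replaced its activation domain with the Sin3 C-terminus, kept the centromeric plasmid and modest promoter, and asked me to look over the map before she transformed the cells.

A DNA-binding domain that yeast tolerates in an activator can cripple growth in a repressor. Zif268 joined to the Sin3 C-terminus or Tup1 can yield no pickable colonies even at modest expression, probably because its short site also directs silencing to native genes. I advised her to build on TetR, which has a much longer operator and permits normal growth with either domain. She should choose Tup1, the stronger of the two, and put four tet operators in the reporter promoter. The evidence is limited, so she should compare colony growth with an empty-vector control before class.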